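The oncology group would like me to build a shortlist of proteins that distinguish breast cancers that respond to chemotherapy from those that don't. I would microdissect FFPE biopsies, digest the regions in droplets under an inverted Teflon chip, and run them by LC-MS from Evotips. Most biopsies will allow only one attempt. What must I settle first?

I can't shortlist a protein I never identify, so the buffer comes first. Habit says to add dodecyl maltoside (DDM) against adsorption, but in this setup even 0.02% costs proteins and peptides, and more costs more. I'll make up 25 mM triethylammonium bicarbonate and keep the enzyme detergent-free too.

Other labs' outcomes vary, so I'll first use a spare block: five matched regions with 0.02% DDM, five without, one batch, separate searches. Barring a gain from DDM larger than my replicate spread, every biopsy goes through without it.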